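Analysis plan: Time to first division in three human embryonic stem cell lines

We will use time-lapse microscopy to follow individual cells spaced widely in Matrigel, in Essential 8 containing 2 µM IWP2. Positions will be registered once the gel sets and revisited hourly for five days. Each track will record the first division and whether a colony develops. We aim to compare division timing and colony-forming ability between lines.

The primary analysis will use cells seeded with 1% (w/v) serum albumin plus 10 µM Y-27632, present in both the cell suspension and the overlying medium. Essential 8 supplies no albumin, and ROCK inhibition alone leaves many isolated, embedded cells to die. Tracking would document those deaths accurately, but would still understate colony-forming ability and restrict division times to the hardiest cells.

Albumin will be withdrawn at 24 hours in every line, while IWP2 and Y-27632 will continue. For each dish, percentage efficiency will be 100 × tracks yielding a day 5 colony / single cells registered. Median time to first division will be reported beside the fraction dying undivided. Dishes will be the replicates, and merging tracks will be flagged as non-clonal.

Support for this supplementation is limited and inconsistent across laboratories. Before imaging, we will therefore seed each line in triplicate with inhibitor only, albumin only, the combination, or 10% CloneR. We expect the combination to roughly match CloneR. If both perform poorly, we will try five-day supplementation before fixing the protocol.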